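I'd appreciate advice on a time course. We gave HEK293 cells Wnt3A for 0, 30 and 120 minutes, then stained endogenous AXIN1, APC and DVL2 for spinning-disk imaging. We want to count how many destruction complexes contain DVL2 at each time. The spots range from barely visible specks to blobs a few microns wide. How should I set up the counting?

Most people would count triple-positive spots, perhaps discarding the biggest. Neither overlap nor size tells you what a spot is, though. Your cells contain adenoviral E1B-55k, which clusters all three proteins and tankyrase without any overexpression, generally in one perinuclear aggregate measuring 1–4 µm. That could pass for DVL2 recruitment.

The essential addition is E1B-55k staining at every time point. Experience differs among laboratories, so establish whether your blobs contain it. A perinuclear location alone settles nothing.

Make a three-dimensional E1B-55k mask, taking its threshold from cells lacking the protein and its margin from your resolution and registration error. Fill the holes, because E1B-55k coats the outside. Tally overlapping objects separately, then exclude them while setting detection for the specks, which remain candidate complexes. Record both classes and diffuse signal in at least 100 cells per condition.

Repeat with two independent E1B-55k siRNAs and a control, confirming depletion by blot near 72 hours. Trust the time course once it also holds in an unrelated, Wnt-responsive line free of E1B-55k.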